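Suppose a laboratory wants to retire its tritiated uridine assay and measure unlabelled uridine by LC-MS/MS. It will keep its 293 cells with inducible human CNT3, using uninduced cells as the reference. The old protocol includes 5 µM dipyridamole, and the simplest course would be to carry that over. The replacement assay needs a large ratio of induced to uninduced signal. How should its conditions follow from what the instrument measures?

The spectrometer counts all the uridine in an extract, whether added or the cell's own. Call the induced reading I and the uninduced reading U. An inhibitor that multiplies them by a and b changes the ratio from I/U to (a/b) × (I/U). It helps only if a exceeds b.

For 5 µM dipyridamole in this unlabelled assay, a is about 2 and b is nearly 4. Carrying it over therefore halves the ratio, despite giving larger peaks.

Why should a transport blocker raise U? The cause is unknown. Equilibrative transporters work in both directions, so blocking exit might trap uridine, but dipyridamole could instead affect something else, such as uridine metabolism. The choice does not depend on the answer, because a/b is about one half either way.

With 50 nM nitrobenzylthioinosine (NBMPR), b stays near 1 and a is slightly higher. The ratio comes to a little over twentyfold, and using no inhibitor is close behind. The new protocol should specify 50 nM NBMPR, added with 10 µM uridine, for 10 minutes at 37 °C.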